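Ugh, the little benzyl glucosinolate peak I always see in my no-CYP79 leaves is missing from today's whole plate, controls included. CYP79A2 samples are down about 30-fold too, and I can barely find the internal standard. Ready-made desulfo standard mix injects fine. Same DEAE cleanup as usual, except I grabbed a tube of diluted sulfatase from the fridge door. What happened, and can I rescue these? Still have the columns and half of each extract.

That sulfatase was probably mostly dead, and yes, you can very likely rescue them. Glucosinolates that weren't desulfated, including your internal standard, stay bound to DEAE during the water elution. The ready-made mix skips that step, so it only clears the instrument.

Keep the columns wet and cold, and don't salt-wash them. Prepare fresh sulfatase from a trusted stock at your usual strength. Re-equilibrate with your usual buffer (typically 20 mM sodium acetate, around pH 5), add the normal enzyme volume, leave overnight at room temperature and elute with water into a clean plate. Try a few columns first, alongside two new ones loaded with intact standard, one for each enzyme tube.

If the internal standard and your little benzyl peak return, do the rest. Quantify against the internal standard as usual, since only a few percent came off the first time.

If both enzymes work on new columns but the old columns yield nothing, suspect failed binding from a wrong buffer or bad resin. If neither works, replace the resin and buffers, then the enzyme stock. Hold back your spare extracts until a standard comes through properly, or run them intact by negative-mode LC-MS.

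Freeze the good sulfatase in single-use aliquots at -20 °C, and bin the fridge-door tube once you've tested it.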